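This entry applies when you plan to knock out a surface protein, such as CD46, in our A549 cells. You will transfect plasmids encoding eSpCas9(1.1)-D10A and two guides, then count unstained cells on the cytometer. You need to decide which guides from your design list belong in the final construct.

1. Test guides singly with eSpCas9(1.1) nuclease, because good cutters make strong partners.
2. Retain the poor cutters, including 17-nt and 21-nt designs. They can work in nickase pairs, so rejecting them now loses usable reagents.
3. Assign each a strong partner within about 100 bp, on the other strand with PAMs outward, so the nicks form a break.
4. Switch to Sniper-Cas9-D10A for pairs with a 17-nt spacer, which it tolerates better.
5. Most importantly, measure each pair's knockout with the nickase you will use, and build the construct from the winner.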